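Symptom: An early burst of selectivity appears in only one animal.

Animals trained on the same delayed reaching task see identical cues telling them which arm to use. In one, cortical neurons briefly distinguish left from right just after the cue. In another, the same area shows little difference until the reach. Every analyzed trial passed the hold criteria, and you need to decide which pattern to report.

Possible cause: The first animal may twitch differently after each instruction. Hold criteria cap the size of a movement, but commands and feedback from smaller ones can still drive neurons.

Check: Retrieve continuous motion traces for both arms from accepted trials and subtract pre-cue values. For each animal, train a linear discriminant classifier to identify the instructed arm during the cue and delay. Score it on held-out trials against shuffled labels. Then plot each arm's trace alongside the neural burst.

Action: If only the animal with the burst has informative motion, label the burst as possibly movement-related and draw planning conclusions from the other. That pattern is suggestive but does not prove causation, since animals and recording sites differ in other ways. If both have informative motion, neither provides a clean comparison. If neither does, visible movement is an unlikely explanation, although isometric contraction can be checked only with electromyography. If no traces were saved, say that small movements remain unexcluded.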